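Chloroplasts carry ribosomal genes much like those of bacteria. Primers for surveying a plant's microbes are chosen to avoid them, yet organelle DNA is so plentiful that occasional amplification can fill a sequencing run with host reads.

A self-excising resistance marker in baker's yeast is also imperfectly restrained. Its promoter leaks under conditions meant to shut it down, which probably explains why correct clones struggle in drug-containing broth. In each case, suppression leaves enough behind to change the outcome.

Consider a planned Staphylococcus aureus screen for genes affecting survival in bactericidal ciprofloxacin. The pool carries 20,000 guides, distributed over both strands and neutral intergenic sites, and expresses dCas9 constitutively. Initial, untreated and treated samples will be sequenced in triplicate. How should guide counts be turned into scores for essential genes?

Any scoring rule must decide whether the disfavoured configuration counts as nothing. Template-strand binding is the leak here, and a sharp dependence on gene dosage magnifies it, as abundance does for chloroplast DNA. Cells with strong ribosomal guides are lost early. Those with weak ones remain and tend to withstand killing better, probably through slower metabolism. Dismissing them would erase translation from the findings.

Template-strand guides should therefore be analyzed on their own, as partial loss-of-function alleles. Where an essential gene's coding-strand guides have vanished, average log2(treated/untreated) over its template-strand guides. Subtract the intergenic mean, divide by the intergenic standard deviation, and label the score by strand. Finally, group these scores by function, so that the many inactive guides cannot bury the positive ribosomal shift.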